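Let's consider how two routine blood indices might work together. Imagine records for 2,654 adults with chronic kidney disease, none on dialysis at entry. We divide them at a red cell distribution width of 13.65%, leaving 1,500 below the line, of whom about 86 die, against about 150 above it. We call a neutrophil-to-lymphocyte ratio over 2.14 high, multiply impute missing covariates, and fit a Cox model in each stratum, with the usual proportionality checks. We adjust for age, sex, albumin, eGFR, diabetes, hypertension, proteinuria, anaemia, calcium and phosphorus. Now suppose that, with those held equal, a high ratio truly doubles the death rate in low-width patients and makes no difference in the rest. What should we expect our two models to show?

Cox regression rests on large-sample theory, which suits datasets with many events per coefficient and predictors that are neither very rare nor nearly redundant. The low-width stratum has 86 deaths for 11 coefficients, or 7.8 each, so overfitting deserves a look.

The customary ten events per variable is no sharp boundary, however. Serious trouble arises when an exposure group has almost no deaths or the covariates nearly determine the exposure. A cut-off of 2.14 lies within the ordinary range of the ratio, so both groups should be well populated, and these clinical covariates should predict it only modestly. Small-sample bias might inflate the coefficient by roughly a few percent, perhaps turning 2.0 into 2.1. That is far smaller than the sampling error and would neither manufacture nor erase a doubling. The other stratum, at about 14 deaths per coefficient, is safer still.

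Precision is the more relevant limit. Rough standard errors for the log hazard ratios are 0.24 and 0.18, giving about 0.30 for their difference, against a true difference of 0.69. An interaction test, which is needed to claim that the strata differ, would reach significance only about two times in three.

The models should thus recover the supposed pattern. Low-width patients should show a hazard ratio near 2, with a rough 95% interval of 1.25 to 3.2, usually significant. High-width patients should show one near 1, with a rough interval of 0.7 to 1.4.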